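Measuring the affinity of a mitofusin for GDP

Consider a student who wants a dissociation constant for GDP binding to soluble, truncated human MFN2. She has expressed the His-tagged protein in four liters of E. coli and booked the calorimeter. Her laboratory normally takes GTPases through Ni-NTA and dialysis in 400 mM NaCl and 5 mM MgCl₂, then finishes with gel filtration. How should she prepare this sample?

Her usual buffers would leave MFN2 mostly dimeric and carrying bacterial nucleotide, which blocks the sites she means to titrate. She should omit magnesium and raise NaCl to 1 M for lysis and Ni-NTA, then dialyze overnight in 800 mM NaCl, still without magnesium. Only at gel filtration should she introduce 150 mM KCl and 5 mM MgCl₂. Magnesium generally stabilizes bound nucleotide, and salt may loosen the dimer. Their separate effects are unknown, so she should change both. Before titrating, she should confirm empty sites by HPLC and monomers by light scattering.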